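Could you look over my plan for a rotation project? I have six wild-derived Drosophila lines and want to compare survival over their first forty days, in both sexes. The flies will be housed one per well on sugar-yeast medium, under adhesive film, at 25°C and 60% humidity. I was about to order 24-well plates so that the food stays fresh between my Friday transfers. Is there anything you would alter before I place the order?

Order 96-well plates, and enough to transfer three times a week. Under film, the greater danger seems to be excess water. Beads form and merge, and lines differ in how well they survive this, which can pass for a difference in ageing. Bigger wells won't solve it and may cost you older flies.

Dispense roughly 170 µL per well and wait until it is cool and dry on top before covering. Every Monday, Wednesday and Friday, aspirate each fly through a cross cut in the film into the same position on a fresh plate. Run fewer plates if that is too much work. Use a fan and uniform lighting to keep temperatures even.

Write down where you see droplets or stuck bodies. Also plot daily deaths, divided by that morning's survivors, against days since transfer. Repeated climbs that reset after a change implicate the housing.

The water explanation is unconfirmed and the evidence covers only males. Before relaxing the schedule, compare both intervals with vials for all forty days in every line and sex, then follow the most sensitive group.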